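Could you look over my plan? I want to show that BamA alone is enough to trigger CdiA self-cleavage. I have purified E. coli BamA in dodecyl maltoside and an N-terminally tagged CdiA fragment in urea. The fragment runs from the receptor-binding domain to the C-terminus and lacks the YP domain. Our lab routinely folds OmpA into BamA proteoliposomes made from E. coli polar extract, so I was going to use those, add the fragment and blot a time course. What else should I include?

Change the lipid to DMPC (14:0 phosphatidylcholine) before anything else. In polar extract you should expect no detectable cleavage, and you could wrongly conclude that BamA is insufficient. Your OmpA assay depends on BamA's folding activity, whereas CdiA appears to dock on BamA and then insert itself. A membrane that suits the first process need not suit the second. Extract also lacks lipopolysaccharide, so it is less like an outer membrane than it sounds.

Saturated C10 to C14 phosphatidylcholines support the reaction, and C14 does best. Longer or unsaturated PCs and short-chain PE or PG are not useful substitutes.

1. Add 40 µl of sonicated aqueous DMPC at 20 mg/ml to 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, with 0.03% dodecyl maltoside. This is about 600 lipids per protein. Make a matching batch without BamA.
2. Leave both on ice for five minutes, add 8 ml of detergent-free buffer, and chill for 30 minutes.
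3. Spin at about 250,000 × g for two hours. Resuspend in 200 µl and sonicate briefly until translucent.
4. Mix about 2.5 µM reconstituted BamA with 1 µM CdiA freshly diluted from urea, and sample over four hours. Keep the reaction at a steady 25 °C, because DMPC melts near 24 °C.
5. Blot for the tag and calculate cleaved/(cleaved + uncleaved).

Expect around seven tenths or more to cleave with BamA and only about a tenth without it. Include a receptor-binding mutant, which should fall near that background, and a cleavage-site mutant, which should remain intact. If the signal is weak, pellet the vesicles and wash with carbonate to test insertion separately. Most CdiA should be stably associated within half an hour.

A positive result will show sufficiency for this fragment in this bilayer. It will not establish what happens in membranes containing lipopolysaccharide.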